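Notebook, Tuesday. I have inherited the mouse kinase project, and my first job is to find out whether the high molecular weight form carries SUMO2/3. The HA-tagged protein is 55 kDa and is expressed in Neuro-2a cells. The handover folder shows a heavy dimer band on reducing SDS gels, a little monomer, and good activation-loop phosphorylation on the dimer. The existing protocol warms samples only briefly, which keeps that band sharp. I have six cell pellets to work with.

My instinct is to keep the dimer intact and probe it, but I couldn't interpret a blank. Whatever structure resists SDS might also cover SUMO on the membrane. The activation-loop signal is no reassurance, since one epitope can be exposed while another is buried. I need to take the dimer apart on purpose.

I'll immunoprecipitate with NEM and split the beads evenly. One share gets the old protocol. The others get reducing 2× SDS loading buffer at 95°C for 5, 15, 30 or 60 minutes. There is no established condition, so I'll try cooler, longer incubations if the protein suffers. On the HA blot, I want the earliest point where the dimer is nearly gone and the monomer has grown accordingly.

Then I'll probe that sample and the reference for HA and SUMO2/3, watching around 70–75 kDa. Since some monomer exists already, only signal gained on dissociation points to the dimer. I'll verify any band with SUMO protease, and I'll trust a negative only with successful conversion and a visible SUMO-positive control.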